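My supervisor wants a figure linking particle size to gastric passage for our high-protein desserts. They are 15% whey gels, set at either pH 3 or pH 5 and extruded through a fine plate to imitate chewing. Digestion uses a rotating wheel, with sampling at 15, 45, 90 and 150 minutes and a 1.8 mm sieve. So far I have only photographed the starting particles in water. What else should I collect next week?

The most valuable addition is a picture of each digest just as it leaves the wheel. Starting particles in water show how finely you extruded the gel, but the sieve meets whatever has stuck together since. Tacky pH 3 fragments can persist as retained clumps, although pH 5 fragments of matching size pass completely.

Double your tubes so that one can be sieved and its partner photographed. Let the partner run gently into a shallow, wide dish, add nothing and shoot immediately. Tip the dish to distinguish attached pieces from neighbours. Leave watershed splitting off and size every clump as 2√(area/π). Disperse the sample for a second image last, to see whether the large objects consist of small fragments.

For the figure, plot the area fraction in undisturbed objects above 1.8 mm beside passage, calculated as 100 × blank-corrected filtrate nitrogen / initial gel nitrogen. Rinse every sieve sparingly and identically.

Support for this approach is still indirect, so rehearse one time point. State your mixing method too, since stronger agitation may eliminate the retention.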